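A Rorc lineage reporter is meant to let immunologists count innate lymphoid cells in mice. However, the far more numerous T cells carry it too, and those showing little receptor slip past the usual exclusion. Counts can swell severalfold until a separate marker, CD5, exposes the intruders.

What I take from this reading is that a tag for one lineage can also belong to another, even when the data look tidy.

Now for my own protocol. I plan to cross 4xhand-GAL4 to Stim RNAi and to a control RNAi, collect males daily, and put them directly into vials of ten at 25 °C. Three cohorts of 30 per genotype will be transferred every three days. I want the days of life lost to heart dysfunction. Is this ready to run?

My claim about one organ rests on a single gene's expression pattern. Wherever that pattern extends further, the favoured tissue collects the credit for its neighbours. The driver is my reporter, and my T cells are probably the wing hearts, which pump hemolymph through the wings and also express hand.

This knockdown blisters or tears wings, probably leaving flies trapped in the food. My controls will have sound wings, so they cannot cancel that hazard, and I should expect a deficit about 2.5 times too large. Nor can I gate out the damaged flies as a cytometrist would, because keeping only normal ones could select for weak knockdown.

The protocol needs changing. On the day of eclosion I will record wing damage, then remove both wings from every fly, controls included, under equally brief CO₂. I will subtract the wingless knockdown median from the wingless control median in each cohort. I will also repeat the cross with tinC-GAL4, which spares the wings and should give a similar deficit.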